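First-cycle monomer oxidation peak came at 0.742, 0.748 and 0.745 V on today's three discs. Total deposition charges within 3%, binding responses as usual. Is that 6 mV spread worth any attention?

No, 6 mV is normal scatter from small differences in polishing and reference potential. With charges within 3% and binding as usual, your deposition is reproducing well, so carry on with all three discs.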